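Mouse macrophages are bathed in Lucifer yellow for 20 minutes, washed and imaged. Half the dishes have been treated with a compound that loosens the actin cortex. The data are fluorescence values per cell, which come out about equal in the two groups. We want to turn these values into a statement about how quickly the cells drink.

Dye enters at rate J and leaves with rate constant k, so dF/dt = J − kF and F = (J/k)(1 − exp(−kt)). Early on, F ≈ Jt. Later it approaches J/k, so halving both rates leaves the plateau unchanged. Exit can take just minutes, and actin drugs can slow it, so equal brightness may conceal halved entry.

Use a pulse of about 1 minute. Separately, load untreated cells, wash, and chase in compound or vehicle, sampling densely for 5 minutes. Estimate k from the initial fractional loss per minute, and keep t < 0.2/k to read entry within about 10%.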